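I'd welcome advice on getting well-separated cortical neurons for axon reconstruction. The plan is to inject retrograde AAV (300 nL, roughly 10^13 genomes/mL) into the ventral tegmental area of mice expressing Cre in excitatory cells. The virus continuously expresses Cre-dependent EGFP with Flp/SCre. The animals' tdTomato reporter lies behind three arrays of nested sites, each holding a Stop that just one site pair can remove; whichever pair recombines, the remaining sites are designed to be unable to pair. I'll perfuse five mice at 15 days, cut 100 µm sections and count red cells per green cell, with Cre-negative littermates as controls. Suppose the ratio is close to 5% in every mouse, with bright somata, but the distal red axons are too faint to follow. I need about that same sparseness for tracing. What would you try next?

Bright somata with faint distal axons suggest that tdTomato has not yet accumulated along the projections. Viral expression and successive recombination steps use up part of the 15 days, so longer survival is the obvious remedy.

The concern is that persistent recombinases might keep switching on cells and spoil the sparseness. That would require repeated chances to remove each Stop. Here, however, the first recombination in each array either removes its Stop or leaves it locked in, so further enzyme exposure gives no second chance. Unresolved arrays could still finish, but only up to the ceiling set by the three probabilities. A large rise would require many green cells to remain unresolved, which seems unlikely with this dose and a consistent ratio. Additional cells may turn green with time, but they face the same odds.

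The next step is to keep the virus and dose unchanged and perfuse at roughly four to six weeks. The ratio should stay near 5% while distal axons brighten, and the same red-per-green count will confirm this. If the finest branches remain faint, add anti-RFP immunostaining, allowing enough permeabilisation and incubation time to penetrate the 100 µm sections.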